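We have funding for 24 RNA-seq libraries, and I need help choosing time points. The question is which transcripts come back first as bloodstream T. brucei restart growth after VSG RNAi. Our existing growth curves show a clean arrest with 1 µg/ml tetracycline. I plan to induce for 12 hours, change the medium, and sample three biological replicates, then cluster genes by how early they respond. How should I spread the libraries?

Your time points depend on when induction really ends, so fix that before spending any libraries. Residue from 1 µg/ml tetracycline could extend knockdown by a different amount in each replicate, blurring the order you want to measure.

1. Change to doxycycline and find its lowest fully arresting dose, expecting something near 300 pg/ml. In tetracycline-free medium, compare 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml with your current induction, and pick the lowest that matches on every occasion. Potent as it is, doxycycline washes out adequately at this level. Simply reducing tetracycline to about 2 ng/ml may give more variable arrest, though that is thinly documented, so watch your replicate agreement.
2. Pilot the pulse at 3×10^5 cells per ml, wash in 20 ml, and follow counts and VSG mRNA for at least three days. Allow roughly a day for growth to return and over two for normal mRNA.
3. Check that recovered cells arrest on reinduction, and measure cloning efficiency. Perhaps only a few percent will recover, in which case bulk RNA changes will partly reflect their outgrowth.

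Provisionally, sequence triplicates of uninduced cells and of 0, 8, 16, 24, 36, 48 and 72 hours after washing, adjusting to your pilot.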